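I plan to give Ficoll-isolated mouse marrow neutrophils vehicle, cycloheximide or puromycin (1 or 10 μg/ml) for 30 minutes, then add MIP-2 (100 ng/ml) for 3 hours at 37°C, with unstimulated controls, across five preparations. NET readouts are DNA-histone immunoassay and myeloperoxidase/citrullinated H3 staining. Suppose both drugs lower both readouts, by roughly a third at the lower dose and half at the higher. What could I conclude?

I have two drugs that block translation differently: cycloheximide stalls elongation, while puromycin releases unfinished chains. Agreement between them, with more inhibition at the higher dose, makes an unrelated side effect of either an unattractive explanation. NET release can proceed with existing proteins under some stimuli, but that doesn't rule out a contribution from translation in marrow cells responding to MIP-2.

My first concern is whether the drugs just kill the cells or divert them into apoptosis, since neutrophils depend on short-lived survival proteins such as Mcl-1. To explain the result, roughly a third to a half of the responsive cells would have to be disabled within three and a half hours. That seems high for fresh marrow neutrophils, particularly at 1 μg/ml. Dying cells also generate nucleosomes, which would tend to raise the DNA-histone signal if they leaked. I would check annexin V and cell counts in matched wells, but I don't expect death to account for most of the fall.

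I also wonder whether I am really measuring NETs, because a Ficoll preparation contains other marrow cells and the immunoassay detects nucleosomes from any source. A matching fall in extracellular myeloperoxidase and citrullinated H3 structures largely answers that, provided MIP-2 clearly raises both readouts above the unstimulated controls.

I would conclude that ongoing protein synthesis contributes to full MIP-2-induced NET formation in these preparations. I couldn't say that MIP-2 induces the relevant protein, since the drugs would also deplete a short-lived protein made continuously, or that new transcription is needed. Nor would I call the remaining half independent of translation without subtracting the unstimulated background and measuring how completely synthesis was blocked.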